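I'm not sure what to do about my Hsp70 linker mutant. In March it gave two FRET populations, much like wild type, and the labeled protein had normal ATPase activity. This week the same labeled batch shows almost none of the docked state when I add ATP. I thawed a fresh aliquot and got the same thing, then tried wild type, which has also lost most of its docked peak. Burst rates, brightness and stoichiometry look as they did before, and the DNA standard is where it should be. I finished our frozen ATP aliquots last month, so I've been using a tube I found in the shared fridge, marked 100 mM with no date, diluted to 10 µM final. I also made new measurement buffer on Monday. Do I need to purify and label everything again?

You almost certainly don't need to remake the protein. The undated ATP is the main suspect, since wild type failed too, while your brightness, stoichiometry and DNA standard suggest the labels and instrument are fine. ATP hydrolyzes during long storage in a fridge, and Hsp70 binds the resulting ADP tightly, especially with phosphate present, leaving the domains undocked. At a nominal 10 µM, you have little margin.

Make a new stock from powder, adjusted to pH 7, or buy a ready-made solution. Check its concentration at 259 nm using 15,400 per molar per centimeter. Absorbance won't tell you whether the old tube is good, because ADP absorbs identically.

Monday's buffer is the second suspect, particularly if magnesium was omitted, EDTA was added or sodium replaced potassium. Hsp70 needs both magnesium and potassium for its normal ATP response. Remake your March recipe and check the pH. A typical one is 25 mM HEPES-KOH at pH 7.5, 50–100 mM KCl and 5 mM MgCl2.

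You can separate these in an afternoon using wild type. First add fresh ATP at your March concentration in Monday's buffer. If docking returns, the old tube was responsible. If it doesn't, repeat in remade buffer. Include a sample with 1 mM fresh ATP as a saturating control, and then retest the mutant under whichever conditions work. If docking appears but fades during acquisition, ADP is probably accumulating, so stay at 1 mM or add phosphoenolpyruvate and pyruvate kinase.

Only if fresh ATP and buffer both fail would I repeat the ATPase assay on both proteins and compare it with March. A clear loss of activity would justify a new preparation. Otherwise, try removing bound nucleotide first.

Freeze the new ATP in dated, single-use aliquots, and flag everything measured since you switched tubes for repeating.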